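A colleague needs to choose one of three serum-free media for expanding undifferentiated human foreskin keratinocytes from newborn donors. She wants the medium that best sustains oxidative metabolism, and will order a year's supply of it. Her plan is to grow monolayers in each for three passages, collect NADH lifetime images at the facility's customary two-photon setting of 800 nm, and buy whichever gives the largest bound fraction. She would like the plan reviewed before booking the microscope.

The mean NADH-channel lifetime of these keratinocytes depends on how they are excited, climbing by roughly 50% from 725 to 810 nm in the very same cells. At 800 nm, her bound fraction is therefore an unsafe basis for a purchase, however well the curves fit. The leading explanation, still unproven, is that keratin's 1.5 ns fluorescence gets absorbed into the slow component. On that account, she could end up buying whichever medium yields the most keratin.

The most important revision is to base the order on an independent metabolic measurement. She should grow extra wells in each medium and measure oxygen consumption, normalised to cell number.

For the imaging, she should first put cells from all three media, along with dermal fibroblasts, into a common buffer. Each chosen field should be recorded at 725, 750, 780 and 810 nm with equal power, equal pulse width and comparable photon totals. A closing image at 725 nm checks for photodamage.

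She should then plot amplitude-weighted lifetime against wavelength. If only the keratinocytes climb, her cultures have the problem, though the plot will not name its source. If the fibroblasts climb too, or the keratinocytes stay around 1.5 ns, nothing is settled and she should work as if they have it. If values remain low and level, her normal analysis can stand at 725–750 nm, although a steady background would go unnoticed.

For affected cultures, I would try one setting between 720 and 750 nm, short of any climb, with emission collected around 470 nm. Whether this makes cellular estimates more accurate has yet to be demonstrated, so her table should say "apparent bound fraction". Keratin knockdown offers no correction, because the shorter lifetime it produces could come from either lost fluorescence or changed metabolism.

She should revise the booking and hold the order until oxygen consumption supports a winner.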